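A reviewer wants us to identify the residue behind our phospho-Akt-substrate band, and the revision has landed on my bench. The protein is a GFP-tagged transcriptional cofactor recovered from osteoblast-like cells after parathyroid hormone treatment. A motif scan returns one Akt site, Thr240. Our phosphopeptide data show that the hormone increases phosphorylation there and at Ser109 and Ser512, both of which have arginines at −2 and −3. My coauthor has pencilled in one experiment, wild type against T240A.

One hit in a motif scan does not mean one site on the blot. These antibodies overlap in recognition with PKA-substrate antibodies, so Ser109 and Ser512 could both be visible despite having no arginine at −5. T240A will most likely remain hormone-responsive, and we might then wrongly dismiss Thr240.

The important change is to clone the combinations straight away. I need three singles, three doubles and the triple alongside wild type, each with and without hormone. For every lane I will take phospho-signal over GFP signal. The mutant's hormone-induced increase divided by the wild-type increase gives the fraction retained. I won't promise a value, as the precedent is slight and only qualitative.

If even the triple responds, I will look in regions our peptides missed. If it reaches background and still functions, I can report that this group accounts for the signal. Naming individual contributors calls for single-site restorations, followed by mutant-validated site-specific antibodies on the native protein. I will leave the kinase unnamed until we have tested pathway inhibitors with known substrates as controls.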